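In liquid atomic force microscopy of dried and rehydrated p-nitrophenyl-labelled cellulose chains about six glucose units long, graphite gives round features that the tip tracks poorly, whereas mica gives measurable sheets. The round features and single sheets are both roughly 4 nm high, so on graphite a plausible height can lead you to accept unreliable outlines and widths.

The cause isn't established. The supports may rearrange the material or select different assemblies from suspension. Alternatively, the round features may be nanobubbles or drying residue.

Use mica for this material. It gives isolated sheets, overlapping aggregates and usable time-lapse images. To follow digestion by the cellulase Cel7A, watch aggregates, because isolated sheets barely degrade. The tip occasionally displaces sheets in aggregates, so do not mistake movement for digestion.

This recipe works, but is not known to be better than dilute or never-dried deposition.

1. Spread 60 µL of an aqueous suspension at about 4 mg/mL on about 1 cm² of freshly cleaved mica.
2. Air-dry for 16 hours at room temperature.
3. Rinse with deionised water and gently blow off droplets with carbon dioxide.
4. Border the mica with nail polish, let it set, and add 220 µL of 50 mM sodium acetate, pH 5.0.
5. Image in tapping mode with a probe of about 0.25 N/m and 5 nm tip radius.

Check that outlines survive rescanning, and try lowering the force first if they do not. Take several height profiles across each isolated sheet. Report the dimensions as those of mica-bound, dried and rehydrated sheets, which need not represent the whole suspension.

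Whether the problem extends to other labels, unlabelled chains, other hydrophobic supports or never-dried samples isn't established, so start with mica and compare supports once. Native cellulose nanocrystals and fibrils need their own check before you change a working method. Graphite remains right for studying how the material coats graphite itself, and bulk measurements or assays in suspension need no change.

To compare supports, put one batch on both mica and graphite and add a water-only graphite blank. Process all three alike and image several fields with one probe.

If the blank also shows round features, do not count them as cellulose. If they appear only on loaded graphite, report that appearance depends on the support, without assuming they are cellulose. Use cryo-electron microscopy if the shape in suspension matters. If neither support gives sheets, check the batch and the deposition. If both give matching sheets, use either. If only mica gives stable sheets, measure every batch on mica.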